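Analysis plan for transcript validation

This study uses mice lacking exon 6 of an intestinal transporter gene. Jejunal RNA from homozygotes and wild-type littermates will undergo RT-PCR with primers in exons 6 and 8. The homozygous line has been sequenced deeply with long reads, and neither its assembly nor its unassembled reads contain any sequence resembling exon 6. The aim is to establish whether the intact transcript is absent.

RT-PCR detects any transcript bearing both primer sites, so a true knockout can yield a normal-sized band when an expressed retrocopy preserves the deleted exon elsewhere. This line's genome contains nothing resembling exon 6, which excludes that source. We will therefore score bands in the usual way. A product in wild types and none in homozygotes will indicate loss of the intact transcript, provided a reference gene amplifies and water and no-RT controls are blank. Unexpected bands will prompt contamination and genotype checks. Primers flanking the deletion will assess exon skipping.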